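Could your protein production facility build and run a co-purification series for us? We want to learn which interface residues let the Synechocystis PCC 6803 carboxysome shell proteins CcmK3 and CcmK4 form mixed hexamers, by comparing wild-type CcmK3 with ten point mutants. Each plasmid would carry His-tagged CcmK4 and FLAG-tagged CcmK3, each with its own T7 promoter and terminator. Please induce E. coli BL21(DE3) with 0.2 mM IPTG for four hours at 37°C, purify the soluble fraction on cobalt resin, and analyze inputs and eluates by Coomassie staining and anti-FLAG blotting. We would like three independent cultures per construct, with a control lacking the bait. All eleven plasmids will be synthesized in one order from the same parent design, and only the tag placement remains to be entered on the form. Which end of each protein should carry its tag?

All eleven plasmids will inherit the same tag arrangement, so a poor choice would spoil the whole series at once. If wild-type CcmK3 fails to come down with CcmK4, the ten mutants will tell us nothing, however well we run them.

Some of my usual worries are covered. Separate promoters make each gene less dependent on its neighbor, the inputs will show whether a mutant is missing from the soluble fraction, and the control without bait will reveal soluble CcmK3 sticking to cobalt. Three cultures should expose erratic expression. None of these, though, can rescue a parent construct that doesn't work.

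From the fold, I lean toward tagging both C termini. In CcmK proteins that end generally extends from the hexamer face as a flexible tail, so it should tolerate a short tag and leave it accessible. But those tails can also take part in contacts between subunits or hexamers, and I cannot assume that CcmK3 and CcmK4 behave alike. An N-terminal tag sits closer to the folded core and also changes the start of the coding sequence, which can shift translation considerably. That matters here because the ratio of the two proteins will influence how many mixed hexamers form, and CcmK3 may depend on its partner to stay soluble. Four hours of T7 expression at 37°C could make a marginal arrangement worse.

So I regard two C-terminal tags as a reasonable guess, but I am not sure enough to stake eleven syntheses and more than thirty purifications on it. Nothing you have described shows that any arrangement works under these conditions. There are only four possibilities, and comparing them would cost one extra round of synthesis and a few days at the bench.

We can take on the project, but please hold the mutant order. I would first build the four wild-type combinations, with His at either end of CcmK4 and FLAG at either end of CcmK3, and run them at small scale under your conditions, with matching controls lacking the bait. We would then order the ten mutants in whichever arrangement gives soluble proteins and the clearest bait-dependent recovery of CcmK3, choosing both C termini if the results are comparable.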